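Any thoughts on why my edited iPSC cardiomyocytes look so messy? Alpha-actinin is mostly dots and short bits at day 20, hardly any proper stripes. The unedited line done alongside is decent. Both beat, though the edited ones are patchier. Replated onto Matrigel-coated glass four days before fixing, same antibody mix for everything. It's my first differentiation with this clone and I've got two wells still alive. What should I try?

My best bet is that this clone differentiated less well or is recovering slowly from replating. Dots and short bits are typical of immature myofibrils, and four days on glass is early. The edit could cause the same picture, but one differentiation can't tell you that.

1. Co-stain a spare fixed coverslip, or restain an existing one, for cardiac troponin T. Few positive cells suggest poor differentiation. Compare equally dense, troponin-positive patches between lines, since sparse cells often look worse.
2. Leave both live wells in place and feed every two or three days. Fix one around day 27 and the other around day 35, with matched controls if you have them. If stripes appear, it was a delay.
3. Repeat the differentiation with a small CHIR titration, if you use it, about 1 to 2 µM either side of your usual dose, because clones differ. Aim for over 80% troponin-positive cells, replate at matched density and wait 7 to 10 days. If attachment is patchy, try imaging plastic.

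If pure, well-attached cultures stay dotty across three differentiations, take it seriously as a phenotype, especially for a sarcomeric or adhesion gene. Check the karyotype and confirm with a second clone or a corrected line.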